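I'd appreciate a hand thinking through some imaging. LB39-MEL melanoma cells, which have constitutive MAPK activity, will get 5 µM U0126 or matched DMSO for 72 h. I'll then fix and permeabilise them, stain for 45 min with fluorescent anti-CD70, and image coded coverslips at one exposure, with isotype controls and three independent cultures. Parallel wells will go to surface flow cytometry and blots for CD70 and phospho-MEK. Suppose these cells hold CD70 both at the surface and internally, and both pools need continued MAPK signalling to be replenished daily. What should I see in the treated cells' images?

Within minutes of entering a cell, U0126 inhibits MEK, and ERK activity falls soon afterwards. Over the following hours the cell makes less CD70, while existing molecules continue to be removed. Because both pools need daily replenishment, three days allows substantial depletion. Even with a half-life of a full day, complete shutdown would leave only roughly an eighth of the starting amount, and partial inhibition would leave more.

The cell could regain some signalling during that wait if the drug loses activity or feedback strengthens the upstream drive. To erase the difference, recovery would have to be nearly complete and last long enough to rebuild both pools, probably a day or so. Partial recovery is more plausible at 5 µM and would only soften the decrease. Phospho-MEK is an unreliable check, because it can persist or rise when ERK feedback is relieved, even while MEK is inhibited. Phospho-ERK would show directly whether suppression lasted.

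At harvest, a few minutes in drug-free washes may let ERK reactivate, but that is far too short to rebuild CD70. Fixation then stops synthesis and trafficking, so the 45 min stain cannot drive internalisation or recovery. Permeabilisation lets antibody reach both pools. A retained internal store could mask surface loss in such images, but under the stated assumption that store also runs down.

The treated cells should therefore show dimmer CD70 staining both at the cell outline and internally, closer to the isotype background but probably with some residual signal. There is no reason to expect a bright internal accumulation. Coverslips may also be sparser, so intensity should be compared per cell. Surface flow cytometry and the CD70 blot should show corresponding decreases.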